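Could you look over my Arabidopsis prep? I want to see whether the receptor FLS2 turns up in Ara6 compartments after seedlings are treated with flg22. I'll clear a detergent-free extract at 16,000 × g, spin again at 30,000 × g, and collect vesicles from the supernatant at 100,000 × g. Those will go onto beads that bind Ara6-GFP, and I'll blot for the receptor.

Put the 30,000 × g pellet on beads too. In infected Nicotiana benthamiana, it gives more Ara6-associated late blight effector than the subsequent pellet, which might reflect transport in larger endosomes. Whether FLS2 follows suit needs checking after capture, as crude blots can show bait and cargo in both.

From one cleared extract, pellet for 1 h at each speed in turn and capture separately. Blot eluates from equal seedling weights together for FLS2, Ara6 and an endoplasmic reticulum marker. Adopt the fraction giving more FLS2 without the marker, keeping both if they match.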